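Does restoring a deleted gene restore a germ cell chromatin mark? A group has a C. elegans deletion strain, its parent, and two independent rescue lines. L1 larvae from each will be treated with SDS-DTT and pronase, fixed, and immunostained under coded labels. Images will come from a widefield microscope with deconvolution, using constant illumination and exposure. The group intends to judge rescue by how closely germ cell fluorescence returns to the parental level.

As a rough model, write nuclear fluorescence as F = k × A × P, where k is detection efficiency, A is antigen abundance, and P is antibody access. Constant imaging fixes k, so F reports A only if P is comparable.

Access depends on both digestion time and the strain's susceptibility. Susceptibility varies unpredictably: outwardly normal strains may require 7 minutes or 15–30. Fixing time therefore lets P vary, and a slowly digesting rescue line could appear unrescued. A uniformly long treatment risks destroying susceptible lines. It follows that time must vary while the visible extent of digestion is held constant.

First remove avoidable variation. Pilot all lines and match their pellets (about 5 µL, at most 40 µL). Wash with water, then apply 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose) for exactly 2 minutes. Add 800 µL egg buffer, centrifuge (16,000 × g, 1 minute), and wash five times with that buffer.

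Then match P, the decisive step. Add 100 µL of 15 mg/mL pronase E in egg buffer at room temperature, shearing through a 25-gauge needle a few times every minute. View 1–2 µL per tube under a dissecting microscope at intervals of a few minutes. When fragments and dust-like single cells begin accumulating at 100×, give that tube 900 µL L-15 containing fetal bovine serum. Record its time, centrifuge (1,300 × g, 3 minutes), wash twice with this medium, and fix. For a line still intact at 30 minutes, P may be near zero, so darkness says nothing about A.

Finally, cancel residual variation. Partial dissociation preserves neighbors, which should have similar P. Confirm that somatic nuclei stain, compute R = mean F(germ nucleus) / mean F(nearest somatic nucleus) in single slices, and average per worm. Comparing R assumes that genotype leaves somatic signal unchanged.

The time ranges rest on one laboratory's practice, so test whether R follows digestion time among replicates of one line.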